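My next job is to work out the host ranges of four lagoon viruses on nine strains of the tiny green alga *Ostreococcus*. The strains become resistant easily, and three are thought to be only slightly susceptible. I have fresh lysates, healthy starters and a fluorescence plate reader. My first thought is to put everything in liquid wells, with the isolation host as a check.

I should run soft-agarose spots alongside the wells. With *O. tauri* and its type 2 viruses, weakly susceptible strains can clear on plates yet show no lysis in liquid, and why remains unknown. On my three marginal strains, wells alone could miss up to about half of the plate positives. The isolation host cannot reassure me, since it can agree in both formats regardless.

I will test all 36 pairs both ways, matching starters, lysates, light and temperature, and report each assay separately with its dose.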